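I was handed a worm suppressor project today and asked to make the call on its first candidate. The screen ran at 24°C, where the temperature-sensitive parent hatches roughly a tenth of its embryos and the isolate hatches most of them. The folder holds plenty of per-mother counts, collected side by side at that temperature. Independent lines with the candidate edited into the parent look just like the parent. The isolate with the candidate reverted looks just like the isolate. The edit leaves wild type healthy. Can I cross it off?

I should first ask whether this assay could have hidden a real effect. That happens when the parent is so far below the requirement for survival that a moderate suppressor, stripped of helpful variants from the isolate, still gives dead embryos. Both strains would read about zero, and I would need to ease the temperature down until parental survivors appeared.

But this parent already hatches about a tenth of its brood at 24°C. The counts were taken right where embryos begin to survive, so even a modest gain in function should have raised the fraction. It did not rise in any recreated line. The edit has no cost in wild type that might cancel a benefit, either.

The reversion answers my remaining question. If the candidate worked only together with other variants, taking it out should have hurt the isolate, and nothing changed.

I will accept the negative result without booking more incubators. I'll record the hatch fractions, mark this candidate as rejected, and turn to the next variant that segregates with rescue.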